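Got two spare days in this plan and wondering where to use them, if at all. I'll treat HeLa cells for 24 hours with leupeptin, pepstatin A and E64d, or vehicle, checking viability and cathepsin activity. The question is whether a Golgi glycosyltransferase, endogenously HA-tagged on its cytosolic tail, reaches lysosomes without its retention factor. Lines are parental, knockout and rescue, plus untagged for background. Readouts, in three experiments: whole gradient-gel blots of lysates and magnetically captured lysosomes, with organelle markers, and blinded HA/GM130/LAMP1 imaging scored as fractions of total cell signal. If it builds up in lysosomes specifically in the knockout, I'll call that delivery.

A tag on the cytosolic tail reports where the tail goes, so the first way I can see a clean result misleading you is cleavage. Glycosyltransferases can shed their luminal domains, leaving a tagged stub that travels to lysosomes alone. Imaging would score that as delivery, but your whole gradient-gel blots let you distinguish full-length enzyme from small fragments in the captured material, so you will know which species accumulates.

Another possibility is that losing the retention factor fragments the Golgi, putting more of it into the lysosome preparation or next to LAMP1 puncta. The organelle markers and GM130 channel address that, and capture and microscopy would have to mislead you in the same direction. Capture through an HA-tagged lysosomal bait would clash with your enzyme's tag, but the lines you list carry no such bait, and it would be glaring in the background control.

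Then there is the day of inhibitor treatment, which can swell lysosomes and trap material arriving through ordinary turnover. Parental and rescue cells get the same exposure, so that alone would not explain accumulation specific to the knockout. Rescue also deals with clonal peculiarities, viability covers gross toxicity, and scoring fractions of total signal keeps a change in expression from masquerading as redistribution. Endogenous tagging avoids overloading the retention machinery, and if the tag itself abolished retention, you would see that in the parental cells.

Could you miss real delivery? A tail on the lysosome's outer membrane remains detectable, while one carried inside should be protected by the inhibitors, whose effect you are measuring. Protection may be incomplete, so a negative would be less decisive than a positive, but your stated inference rests on seeing accumulation. It also makes no claim about the route, so there is no need to separate endosomal sorting from autophagy.

I don't see an extra experiment that would change that interpretation. Keep the two days, run the plan, and call knockout-specific lysosomal buildup delivery.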